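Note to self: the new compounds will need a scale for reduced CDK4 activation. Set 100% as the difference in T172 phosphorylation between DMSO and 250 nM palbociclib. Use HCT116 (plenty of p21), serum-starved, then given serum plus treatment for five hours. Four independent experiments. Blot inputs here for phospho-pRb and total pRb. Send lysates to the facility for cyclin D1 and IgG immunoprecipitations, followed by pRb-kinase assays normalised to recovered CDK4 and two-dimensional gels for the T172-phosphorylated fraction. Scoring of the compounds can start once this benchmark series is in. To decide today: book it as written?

Every compound's score will be divided by the DMSO value minus the palbociclib value, so I need that gap to be large beside the scatter of a two-dimensional gel. Palbociclib at 250 nM is well above its roughly 10 nM biochemical potency, and five hours is ample for entry. Phospho-pRb should fall convincingly.

However, that fall reports what CDK4 does to its substrate. T172 is phosphorylated by an upstream activating kinase, chiefly CDK7, and occupying CDK4's ATP pocket need not prevent that. Serum will still induce cyclin D1, and the complexes could accumulate fully phosphorylated while inhibited. Abundant p21 offers an indirect route, since its redistribution and feedback through CDK2 can influence activation, but I cannot count on the size or even the sign of that effect within five hours.

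For illustration, if 40% of CDK4 is phosphorylated in DMSO and each measurement wanders by five points, four experiments leave an uncertainty of about 3.5 points on the difference. A fall to 35% would give a denominator barely larger than its error, and a rise would invert the scale. More replicates would only define an unsuitable benchmark more precisely.

The kinase assay would not rescue it. Palbociclib binds reversibly, and immunoprecipitation involves hours of handling and orders of magnitude of dilution, so the recovered enzyme could look normally active despite strong inhibition in the cells. IgG controls and normalisation to CDK4 deal with background and recovery, neither of which is the difficulty here.

I would not book it as written. I would express each compound's effect as the fractional loss of T172 phosphorylation relative to matched DMSO, making 100% mean no detectable phosphorylated form, and keep palbociclib only as a control for pRb inhibition. Before committing all four experiments, I would send one with a selective CDK7 inhibitor added as a separate arm. If the phosphorylated spot clearly falls, the series goes ahead. If it does not, I would resolve the spot assignment and treatment timing before scoring anything.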